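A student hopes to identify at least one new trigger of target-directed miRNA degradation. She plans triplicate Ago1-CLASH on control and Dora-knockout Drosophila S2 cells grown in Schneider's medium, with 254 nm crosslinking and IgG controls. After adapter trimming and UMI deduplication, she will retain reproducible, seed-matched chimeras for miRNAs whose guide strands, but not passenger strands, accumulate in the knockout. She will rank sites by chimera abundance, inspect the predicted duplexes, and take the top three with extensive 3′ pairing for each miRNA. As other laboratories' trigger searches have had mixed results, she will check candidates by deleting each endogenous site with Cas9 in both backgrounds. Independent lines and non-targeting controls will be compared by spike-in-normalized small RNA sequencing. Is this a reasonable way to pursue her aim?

CLASH can reveal a trigger only if the relevant Argonaute holds the miRNA and its target together long enough for crosslinking and ligation. Applying the method to flies raises the question of sorting, since their two Argonautes carry largely different small RNAs. Most fly miRNAs load into Ago1, however, and these are the complexes on which Dora acts. Cultured S2 cells are accessible to ultraviolet light, and removing Dora should preserve trigger-bound complexes that would otherwise be destroyed.

A miRNA might accumulate in the knockout through increased transcription or processing. Those routes should also raise its passenger strand, so requiring a guide-specific increase largely excludes them. Ranking by chimera abundance could favour ordinary sites on plentiful transcripts, and ligation bias could shuffle the order. Yet the requirement for extensive 3′ pairing enriches for the geometry that promotes degradation, and ranking only nominates candidates. Triggers with unusual pairing or few chimeras may be missed, which would matter for a complete catalogue but much less for finding one. Some candidates may already be known, although taking three for each responsive miRNA leaves room for others.

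S2 cells have extra chromosome copies, so incomplete editing could weaken a real effect. Ordinary genotyping of the deletion lines reveals this, while independent lines and non-targeting controls address clonal variation. A deletion could also alter its host transcript and affect the miRNA indirectly. Editing both backgrounds tests that possibility: losing a true trigger should raise the guide in control cells, leave the passenger unchanged, and produce no further rise without Dora. Spike-ins keep shifts in library composition from imitating that pattern. Redundant triggers could blunt the response, but would cause missed discoveries rather than false ones.

The remaining risk is mainly a low yield, and mixed results elsewhere do not identify a defect in this design. Confidence is fairly high that a candidate passing these tests would be a real trigger, though discovery cannot be guaranteed. She should go ahead as planned.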